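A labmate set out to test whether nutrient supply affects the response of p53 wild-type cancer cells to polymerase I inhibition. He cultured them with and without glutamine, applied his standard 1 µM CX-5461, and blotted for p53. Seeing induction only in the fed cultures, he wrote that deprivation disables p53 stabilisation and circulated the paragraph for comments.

The blot cannot distinguish a disabled pathway from an inadequate stimulus. When glutamine is absent, his standard dose may never deplete pre-rRNA, so p53 has no cue to rise despite ongoing uL5/uL18 production.

He needs to measure pre-rRNA beside p53 after 8 hours of vehicle, 1 µM and 10 µM, making comparisons within each medium. Two unchanged readouts suggest underdosing, whereas depletion without p53 justifies looking downstream. If 10 µM revives both, stabilisation is still possible. Evidence for that rescue comes from colorectal cultures, so his own titration should set the dose.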